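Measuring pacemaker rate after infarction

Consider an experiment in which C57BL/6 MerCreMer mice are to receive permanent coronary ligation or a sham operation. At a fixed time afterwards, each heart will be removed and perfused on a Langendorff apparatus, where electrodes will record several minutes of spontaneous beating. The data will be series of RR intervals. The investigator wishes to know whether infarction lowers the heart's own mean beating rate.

The choice of mouse should follow the quantity being measured. Background matters when short ECGs from conscious, restrained MerCreMer mice are used to detect lost heart rate variability. Infarction has little effect on that measure in C57BL/6, but leaves C57BL/6 × 129/Sv hybrids roughly 60–80% below unoperated controls. Because laboratories do not all agree, such work begins with a local comparison of infarcted and sham animals.

Here the quantity is the mean rate of an isolated heart. Infarcted C57BL/6 hearts do show intrinsic slowing, so the standard strain and procedure are appropriate.

Randomise the mice between operations, and alternate the groups across perfusion sessions. Heparinise each animal, excise the heart under deep terminal anaesthesia, and cannulate the aorta promptly. Perfuse at a constant pressure of about 80 mmHg with Krebs–Henseleit buffer gassed with 95% oxygen and 5% carbon dioxide.

Temperature deserves the closest attention, since a cool sinus node fires slowly and can imitate the effect being sought. Hold every preparation at 37 °C, measured at the heart itself. Allow about twenty minutes for the rate to settle, then record for five minutes without pacing. Apply the same predefined criteria for stable perfusion and rhythm to both groups.

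With group identities concealed, select stretches of sinus rhythm in which a P wave precedes each QRS complex. Discard ectopic beats and the intervals on either side of them. Calculate the rate in beats per minute as 60,000 divided by the mean RR interval in milliseconds, and confirm the infarct in each ligated heart afterwards.

Carry out the experiment in C57BL/6 as planned, treating each heart as one observation. Estimate the group difference with its confidence interval, and interpret a clearly lower rate in infarcted hearts as intrinsic slowing.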